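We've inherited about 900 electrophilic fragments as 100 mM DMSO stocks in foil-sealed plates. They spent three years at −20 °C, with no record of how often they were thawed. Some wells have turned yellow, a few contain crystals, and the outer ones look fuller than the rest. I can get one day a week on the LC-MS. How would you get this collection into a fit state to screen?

I'd triage the collection, rebuild the survivors into fresh plates and confirm eventual hits from new solid. The fuller outer wells have probably absorbed water, which dilutes stocks, precipitates compounds and hydrolyses electrophiles. Yellowing alone is a poor guide to purity.

Bring the plates to room temperature while sealed, spin them down and photograph them. Flag colour, crystals and excess volume against your plate map. Shake or briefly sonicate those with crystals, staying below about 30 °C, and set aside anything that won't dissolve.

Spend the first LC-MS day on about 80 wells, covering every warhead class, edge and centre positions, and normal and suspect appearances. Dilute to roughly 100 µM in acetonitrile and water shortly before running, and use a three-minute gradient with UV detection. This shows whether damage follows chemistry or position. Expect sulfonyl fluorides, activated esters and aldehydes to have fared worse than acrylamides.

At 120 to 150 samples a day, checking everything takes six to eight weeks. If about 90% of a class passes the pilot, screen it now and check its hits, saving instrument time for doubtful classes. I'd accept the expected mass with at least 85% purity. Small fragments can ionise or absorb poorly, so use NMR for valuable ones that show nothing. If a class has mostly failed, replace only its most useful members.

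Make working stocks at a nominal 10 to 20 mM in dry DMSO, in single-use sealed plates stored with desiccant. UV purity won't establish concentration, so treat potency rankings as provisional, especially from edge wells.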